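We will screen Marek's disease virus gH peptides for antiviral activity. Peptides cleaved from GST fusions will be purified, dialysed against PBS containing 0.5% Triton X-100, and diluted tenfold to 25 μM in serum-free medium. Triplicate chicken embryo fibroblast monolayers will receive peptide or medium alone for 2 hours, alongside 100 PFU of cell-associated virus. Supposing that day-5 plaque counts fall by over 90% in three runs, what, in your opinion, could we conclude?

I'll start with what actually reaches the cells. The peptides are dialysed against 0.5% Triton X-100, so a tenfold dilution leaves about 0.05%, or roughly 0.8 mM. That is around three times the critical micelle concentration and in the range used deliberately to permeabilise cells. The medium-only controls receive none.

Could the plaques therefore disappear because the fibroblasts are damaged? To explain a 90% fall, the treatment would have to destroy much of the monolayer or most of the inoculum. I would expect two hours in this much Triton, with no serum protein to bind it, to do both. The inoculum is especially vulnerable because cell-associated Marek's disease virus needs living donor cells to pass on infection. Even if some monolayer survived and regrew by day 5, those infectious centres would already be lost.

I also wonder whether the peptides themselves could be toxic, since hydrophobic segments of fusion proteins can disturb membranes. That is possible at 25 μM, but it depends on the sequence, whereas the detergent is present in every preparation at a damaging concentration. Three concordant runs would simply reproduce that exposure.

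So I could not conclude that the peptides are antiviral, let alone that they block entry. The likeliest reading is detergent lysis, and I would expect stripped or badly damaged monolayers, with a similar loss of plaques from tenfold-diluted dialysis buffer alone. I would run that control first, then prepare the peptides without Triton, use synthetic versions, or remove it with adsorbent beads, since it dialyses poorly. I would repeat the screen as a dose series against matched vehicle and a scrambled peptide, checking the viability of both monolayer and donor cells after the two hours. Only a sequence-specific reduction at doses that leave both healthy would support antiviral activity.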